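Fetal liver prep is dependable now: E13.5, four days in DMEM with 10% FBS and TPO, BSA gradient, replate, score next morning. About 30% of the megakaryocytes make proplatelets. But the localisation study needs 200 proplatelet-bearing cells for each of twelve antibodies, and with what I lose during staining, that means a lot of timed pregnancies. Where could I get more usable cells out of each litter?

Your biggest gain is probably in staining, since proplatelets tear off during transfers and washes. At 30%, you need only 8,000 megakaryocytes before losses.

- Replate directly into glass-bottomed 96-well plates coated with fibrinogen (100 µg/ml), at 1,000 to 2,000 megakaryocytes per well. Compare poly-L-lysine once for retention.
- Fix by gently adding an equal volume of warm 8% paraformaldehyde for 15 minutes. Wash by hand, never draining the wells.
- Combine two or three antibodies from different hosts, reducing twelve stains to between four and six.
- Try serum-free DMEM straight after the gradient. It seems to hold cells in G1, when proplatelets form. Results vary between labs and tips get smaller, so check yield and localisation against wells with serum.
- Reculture the upper gradient fraction with TPO for another day or two for a second harvest.

Tile-scan whole wells so every cell counts, and titrate antibodies on spare round megakaryocytes. Fixed plates generally keep for a week in PBS at 4°C.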